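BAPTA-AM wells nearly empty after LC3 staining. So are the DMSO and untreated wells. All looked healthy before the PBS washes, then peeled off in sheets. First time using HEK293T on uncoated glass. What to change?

Coat the glass with poly-D-lysine and fix without washing first. HEK293T cells barely grip bare glass, and since the untreated wells peeled too, the BAPTA-AM isn't to blame.

For the next run:

- Cover the glass with 0.1 mg/mL poly-D-lysine for an hour at room temperature, rinse three times with sterile water and let it dry. Poly-L-lysine also works. Rinse well, because free polylysine is toxic.
- Seed 36 to 48 hours ahead, aiming for 50 to 70% confluence at fixation. Try 40,000 to 50,000 cells per well of a 24-well plate. Confluent cells hold each other better than the glass, so they leave as a sheet.
- Add an equal volume of warm 8% formaldehyde straight to the medium and leave it for 15 minutes. With only 4% stock, remove the medium gently and add the fixative immediately.
- Use PBS containing calcium and magnesium, warmed for any washes of live cells, since cold, calcium-free PBS loosens them.
- Pipette slowly down the wall, skip the vacuum aspirator and rocker, and leave a little liquid behind at each change.

For LC3, permeabilise after fixation with cold methanol for 10 minutes at -20°C, or with 50 µg/mL digitonin for 5 minutes, as Triton can strip the signal. Include a well given 100 nM bafilomycin A1 for two to four hours, so you know what real puncta look like with your antibody.

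Before repeating the whole experiment, take a couple of spare coated wells through the protocol and look at them after each step, which will show you where any remaining loss happens. If they still lift, try fibronectin at about 10 µg/mL or coated polymer-bottom imaging dishes. If only the BAPTA-AM wells lift once the controls are holding, chelation is probably rounding the cells, so reduce loading to 5 to 10 µM for 30 minutes. I wouldn't quantify the survivors from this run, as they are unlikely to be representative.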